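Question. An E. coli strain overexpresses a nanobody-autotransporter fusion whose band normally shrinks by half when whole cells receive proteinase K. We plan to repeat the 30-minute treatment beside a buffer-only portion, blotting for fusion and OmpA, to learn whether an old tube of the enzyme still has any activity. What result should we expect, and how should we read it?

Model answer. A loss is being judged beside a durable control, which can hide damage to frailer material. In yeast, standard granule markers can survive extraction while another protein probably slips away. Similarly, protease can enter cells burdened with a fusion and remove nearly half their soluble periplasmic protein while sparing most OmpA, making internal fusion seem displayed.

That misleads only if we infer where the fusion was. Here the question is whether the enzyme works, and cutting on either side of the outer membrane answers it. Expect a weaker fusion band and little change in OmpA if the enzyme is active, and matching lanes if it is dead. Run the comparison as planned, and read clear loss relative to buffer as activity.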